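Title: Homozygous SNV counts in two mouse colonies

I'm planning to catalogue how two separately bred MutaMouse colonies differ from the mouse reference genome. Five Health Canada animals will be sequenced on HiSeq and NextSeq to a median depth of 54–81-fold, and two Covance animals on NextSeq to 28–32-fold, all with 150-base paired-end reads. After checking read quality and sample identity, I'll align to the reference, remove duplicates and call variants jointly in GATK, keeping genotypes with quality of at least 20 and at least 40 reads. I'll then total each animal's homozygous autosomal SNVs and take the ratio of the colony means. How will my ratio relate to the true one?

Homozygous SNVs are called reliably at 30-fold depth, so you might expect the ratio to be about right despite unequal coverage.

Your 40-read minimum undoes that, because it exceeds the Covance median. Roughly 5–20% of sites will pass in those animals, compared with the great majority in the Health Canada mice. Joint calling cannot help, since the filter discards each animal's genotypes afterwards, and the surviving sites will be enriched for collapsed repeats.

Your Health Canada to Covance ratio will therefore be greatly inflated, roughly five- to twentyfold, even if the colonies are identical. Lower the minimum to about 10 reads and count only sites callable in all seven animals.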